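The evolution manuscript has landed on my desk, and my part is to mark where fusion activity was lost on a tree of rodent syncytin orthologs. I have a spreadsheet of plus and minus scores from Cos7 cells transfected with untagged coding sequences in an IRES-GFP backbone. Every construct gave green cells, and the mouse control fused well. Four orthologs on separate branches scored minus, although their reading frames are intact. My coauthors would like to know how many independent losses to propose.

Each loss I draw will rest on one of those minus signs, and all of them come from a vector that can conceal weak activity. With IRES-GFP downstream, a functional, untagged fusogen may give no syncytia in visibly green cells. I could end up presenting reduced activity as repeated evolutionary loss. The strong mouse control cannot exclude that.

So the tree waits for a retest. I will move the four coding sequences and the mouse control into a common backbone, with no tag and nothing else encoded on the transcript. I will transfect these beside the original plasmids and empty vector, put GFP in parallel wells, and stain nuclei and F-actin at 18 and 48 hours. Support for the cassette effect is thin, and this pairing will tell me whether it matters for syncytins. Tagging the old plasmids would only add another way to lose activity.

Any ortholog that reproducibly fuses when expressed alone becomes a plus, annotated as construct-dependent. The rest remain only candidate losses until we have examined expression and surface delivery.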